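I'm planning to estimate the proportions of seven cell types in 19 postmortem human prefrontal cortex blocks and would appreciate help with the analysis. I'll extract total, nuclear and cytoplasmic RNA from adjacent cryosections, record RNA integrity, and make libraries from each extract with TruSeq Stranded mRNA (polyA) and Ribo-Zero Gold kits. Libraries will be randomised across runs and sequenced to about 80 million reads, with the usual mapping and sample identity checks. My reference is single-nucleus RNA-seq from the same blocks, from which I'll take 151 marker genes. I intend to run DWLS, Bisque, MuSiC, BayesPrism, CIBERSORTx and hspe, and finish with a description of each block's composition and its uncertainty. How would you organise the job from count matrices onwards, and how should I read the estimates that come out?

Let's imagine that we finish with good RNA, correct identities and tight intervals, yet the compositions are wrong. Working backwards, we reach the step where we treated a share of reads as a share of cells. Neurons hold considerably more RNA than most glia. If they make up 30% of cells and carry, roughly, three times as much each, they supply 56% of the RNA. This bias is very likely wherever cell size goes uncorrected, and no sequencing check sees it.

One step earlier, we assumed that markers are captured alike in bulk and reference. Ribo-Zero retains nascent and non-polyadenylated RNA, polyA selection loses the 5′ ends of degraded transcripts, and nuclei are rich in long, unspliced neuronal transcripts. These biases can track cell type, so 151 markers won't necessarily average them away. We should expect material shifts, which our paired libraries can measure.

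Could agreement with the single-nucleus proportions reassure us? Only weakly, because nuclear isolation and filtering lose cell types unevenly, and Bisque uses those same proportions to transform the bulk data.

So we keep the six extract and library combinations separate, document intron counting, and give each method its required input scale. We check marker specificity across donors, test recovery on pseudobulks from held-out donors, and compare each marker between paired libraries. We then run all six methods with and without chemistry-sensitive markers, and model the log-ratios of proportions by chemistry, extract and RNA integrity, with block as a random effect. Total RNA from one prespecified chemistry is our primary analysis.

We should read the outputs as protocol-dependent composition scores, mostly reflecting RNA contribution, and trust block differences that persist across preparations. We report the spread across methods and chemistries alongside bootstrap intervals. Claiming true cell proportions requires cell-size correction and independent counts, such as marker imaging of adjacent sections.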